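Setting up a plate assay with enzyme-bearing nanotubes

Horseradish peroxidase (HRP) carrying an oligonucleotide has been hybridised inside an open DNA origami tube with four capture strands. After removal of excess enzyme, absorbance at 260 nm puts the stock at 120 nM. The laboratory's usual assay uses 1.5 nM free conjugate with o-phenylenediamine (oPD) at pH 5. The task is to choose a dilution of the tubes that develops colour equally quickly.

The stock figure comes from light absorbed by DNA, so it counts every tube, whether or not it holds working enzyme. Diluting to 1.5 nM therefore need not match the reference.

Despite four capture strands, activity per tube at pH 5 can be around a fifth of the free value with oPD, and lower with tetramethylbenzidine. Unless occupancy is known, this does not show that individual enzymes have slowed. In well-filled closed cages, HRP can instead turn over ABTS roughly 9–10 times faster than free enzyme at pH 7.5. Findings differ between laboratories for untested reasons, so establish the ratio locally.

1. Assay tubes at 0.1, 0.3, 1, 5, 10, 20 and 40 times the reference concentration.
2. Run free conjugate in identical buffer and substrate, adding empty origami that cannot capture it.
3. Subtract blanks and calculate r = (initial slope/origami concentration)/(reference initial slope/conjugate concentration), repeating across independent loadings.
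4. Use 1.5/r nM tubes, with no further occupancy correction.

Also take capture-free tubes through loading and purification, because residual free HRP can dominate the colour.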